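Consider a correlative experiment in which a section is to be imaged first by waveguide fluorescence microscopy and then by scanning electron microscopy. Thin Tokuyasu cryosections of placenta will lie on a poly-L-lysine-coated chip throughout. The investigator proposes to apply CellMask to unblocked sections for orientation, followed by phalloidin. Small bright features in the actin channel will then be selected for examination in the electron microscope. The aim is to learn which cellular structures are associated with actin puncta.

The choice of stains determines whether those targets can be trusted. Phalloidin combined with CellMask can produce dense bright spots on the chip surface, and an overlay could assign one to whatever structure happens to lie above it. Phalloidin without membrane dye does not yield these spots. They are documented only qualitatively and their origin is unresolved, but they arise with Atto565 and Atto647N conjugates and with both Orange and Deep Red CellMask. Substitution among these is therefore ineffective.

The simplest course is to let nuclei provide orientation. Sucrose-methylcellulose is removed by three 10-minute washes in PBS, for which 37 °C is a workable temperature with placenta. Sections are exposed to Phalloidin-Atto565 (1:100 in PBS) for 15 minutes and washed twice in PBS, for 5 minutes each time. Sytox Green (1:500) is then applied for 10 minutes, and the two washes are repeated.

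Where membrane fluorescence is indispensable, a preliminary check is required. Three neighboring sections, in separate wells, receive phalloidin, CellMask or the combination. Each is recorded in every channel under identical settings, at low and high magnification, both within and beyond the tissue edge. Spots accompanying one stain suggest its own aggregation, adhesion or bleed-through. An absence of spots permits co-staining, and spots that require both stains but avoid the tissue can be masked. When they overlap tissue, rejecting them risks rejecting authentic puncta. Adjacent sections on separate chips should then be tried first, although fine colocalization is lost. Neither blocking nor a reversed order has been shown to prevent the spots.

Membrane dye also creates a separate surface background. Bleaching before acquisition is worth retaining when it improves contrast, but it is no assurance of a spot-free image.

For locating a large feature such as the brush border, the combination remains suitable, accompanied by single-stain controls and inspection of the bare surface. Here the targets are individual puncta and electron microscopy will show the membranes, so CellMask should be omitted.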